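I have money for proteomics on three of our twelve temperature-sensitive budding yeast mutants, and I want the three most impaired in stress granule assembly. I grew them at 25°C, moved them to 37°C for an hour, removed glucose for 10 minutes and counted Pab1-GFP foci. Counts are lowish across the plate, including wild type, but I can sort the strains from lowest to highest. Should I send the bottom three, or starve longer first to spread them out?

Repeat the imaging with less heat before spending that money. An hour at 37°C can itself inhibit granule formation, and your weak wild type suggests the ranking may be mostly noise. Longer starvation could let granules dissolve and slow mutants catch up.

1. Assay wild type after 0, 10, 20, 30 and 60 minutes at 37°C, since the onset of inhibition is poorly characterized. Measure the response as percent positive when starved minus percent positive when fed.
2. If 10 minutes preserves roughly the unheated response, give every strain that hold in prewarmed glucose medium, keeping matched portions at 25°C. Otherwise, go shorter or cooler.
3. Wash into medium with or without glucose at the same temperature, and image 10 minutes later. Count at least 100 cells per sample blind, from each of three independent cultures.
4. Rank mutants by their loss of response on heating minus wild type's loss. Send up to three with a clear excess loss.

Before discarding the others, try an hour at 33°C, because some alleles inactivate slowly. Prepare the proteomics samples under the conditions that revealed each defect.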